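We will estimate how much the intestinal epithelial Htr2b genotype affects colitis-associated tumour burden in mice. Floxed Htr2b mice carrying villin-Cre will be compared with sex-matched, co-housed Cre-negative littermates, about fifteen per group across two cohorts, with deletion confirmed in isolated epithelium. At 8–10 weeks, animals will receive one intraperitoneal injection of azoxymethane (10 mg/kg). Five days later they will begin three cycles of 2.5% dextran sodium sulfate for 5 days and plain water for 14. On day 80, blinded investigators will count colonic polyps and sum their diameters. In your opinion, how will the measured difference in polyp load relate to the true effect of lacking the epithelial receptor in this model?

Consider what a crypt cell in your knockout goes through. It loses Htr2b before birth, when villin-Cre becomes active, and grows up without the receptor. As an adult it meets a brief pulse of DNA damage from azoxymethane, followed by three rounds of injury and repair. Altered development could affect how it responds, but that would be a consequence of lacking the epithelial receptor, which is what you are estimating. It would become a confound only if you claimed that the result isolates adult signalling, which would need inducible deletion.

The cell also carries Cre, which its control counterpart lacks. To mislead you, Cre alone would have to shift tumour burden appreciably. Constitutive villin-Cre is generally well tolerated, so I would expect little contribution. The cell's exposure to dextran sodium sulfate depends on how much the mouse drinks, but co-housed littermates share the same solution and much of their microbiota, and there is no particular reason to expect a large intake difference. More severe colitis caused by the deletion would itself be part of the effect.

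By day 80, the last exposure is about a month past, so acute swelling has largely subsided and the polyps are established lesions that will not change during dissection. Deletion in the stem cells is permanent and passes to their tumour descendants.

I expect the measured difference to be a fair estimate, in both direction and approximate size, of the true effect of lifelong epithelial Htr2b loss in this model. Run it as planned, and report it as the net genotype effect on polyp number and summed diameter.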